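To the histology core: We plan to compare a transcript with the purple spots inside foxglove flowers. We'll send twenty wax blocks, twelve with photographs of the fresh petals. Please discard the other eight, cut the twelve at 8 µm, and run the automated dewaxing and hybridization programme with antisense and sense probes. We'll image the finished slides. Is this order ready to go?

Thank you. Both the discarding and the late imaging presume that a processed specimen holds no record of its original appearance. Presumptions like that tend to be too gloomy, because a strong signal can suffer heavy losses and still register. In mass spectrometry, the fragile link between the protein tag ubiquitin and cysteine can be identified even after boiling and digestion, provided that it's abundant and reducing agents are omitted.

Your strong signal is the dark spots. If they persist, this order throws away eight usable blocks and strips the best positional reference from the other twelve.

Snapdragon petals can keep their magenta and yellow patterns through embedding, and lose them only in dewaxing and hybridization. We can't promise that for foxglove, so please keep all twenty blocks while we examine an unstained section with its wax on. The spots should sit in the expected cell layer, with clear tissue between. If they are absent or smeared, we'll rely on your photographs. If they are distinct, we'll photograph every section before loading the machine and log its position and orientation, so that you can overlay expression on the very same cells.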